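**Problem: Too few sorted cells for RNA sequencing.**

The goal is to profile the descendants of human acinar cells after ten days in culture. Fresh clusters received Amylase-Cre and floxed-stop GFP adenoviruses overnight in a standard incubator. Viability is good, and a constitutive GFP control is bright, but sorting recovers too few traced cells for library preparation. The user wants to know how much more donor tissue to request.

**Likely cause:** The bright control shows that adenovirus gets in. However, acinar cells at 37°C rapidly turn down the amylase promoter, so many receive vector without making enough Cre. Extra tissue would be labelled just as poorly.

**Remedy:** Move the overnight exposure to 4°C, which maintains the acinar state during delivery.

1. Wash newly isolated clusters twice in PBS and place them in cold, serum-free Advanced RPMI with antibiotics.
2. Dose each adenovirus at a multiplicity of 100 (volume = 100 × cells ÷ infectious titre).
3. Refrigerate until morning. A few hours is not dependable.
4. Wash, supply medium containing 5% fetal bovine serum, and transfer to 37°C so that Cre can be expressed.
5. Feed every two days and assess GFP around day five.

**Before scaling up:** Labelling may approach 30%, but support for that figure is limited, so measure it against warm exposure within one donor. Divide the green cells required by your labelled fraction and your overall recovery fraction to estimate the starting cell number. Do not treat GFP-negative cells as non-acinar, because many acinar descendants remain unmarked.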